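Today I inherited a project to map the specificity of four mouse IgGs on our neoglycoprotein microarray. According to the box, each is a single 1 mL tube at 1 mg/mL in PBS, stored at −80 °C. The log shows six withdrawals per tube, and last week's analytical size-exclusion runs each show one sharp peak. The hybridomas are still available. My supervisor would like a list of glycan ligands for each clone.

Six withdrawals from a tube containing only PBS means six unprotected freeze–thaw cycles. That history can produce selective-looking spots on an array, and it can do so without disturbing those sharp peaks. I cannot take a ligand list from these tubes on trust, and I have no reason to think a stabilizer would rescue them now.

I will grow the hybridomas again, limit time in elution acid and finish with preparative size exclusion. Once I have measured concentrations and set aside unfrozen samples, I will bring the rest to 0.2 M trehalose by adding a quarter of its volume of 1 M stock. The antibody will then be at 0.8 times its measured concentration. Only then will I fast-freeze 20 µL aliquots, each for one use.

On the slides I will compare old, unfrozen and protected samples, plus a protein-binding IgG prepared like the new batch. I will inspect dinitrophenylated albumin and the Kdo trisaccharide first, since they reveal freezing damage. Signals unique to the old tubes stay off my list. Those shared by related glycans in fresh material, and absent from the control, go forward for independent confirmation.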